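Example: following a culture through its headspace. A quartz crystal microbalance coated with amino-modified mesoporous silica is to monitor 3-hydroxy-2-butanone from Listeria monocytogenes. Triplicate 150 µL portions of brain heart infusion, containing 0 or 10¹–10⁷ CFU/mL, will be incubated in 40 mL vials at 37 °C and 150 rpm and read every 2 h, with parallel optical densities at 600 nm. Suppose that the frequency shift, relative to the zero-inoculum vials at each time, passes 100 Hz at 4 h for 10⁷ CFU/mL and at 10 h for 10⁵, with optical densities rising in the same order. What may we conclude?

The signal begins with glucose, some of which aerated Listeria converts to 3-hydroxy-2-butanone (acetoin), while the rest goes mainly to acids and biomass. A 40 mL vial holds ample oxygen for 150 µL of broth, favouring acetoin formation. Such a small culture might seem liable to dry out, but saturating the headspace at 37 °C takes only about 2 µL of water. Even complete replacement of the air at five readings would remove only around 6% of the broth, with similar losses from the blanks.

The acetoin must next enter the gas phase. It is very water-soluble, so most stays behind, and some vapour may be lost to walls or condensate. Millimolar concentrations in broth should nevertheless give roughly ppm levels above it. Because the vials are alike, these losses should delay threshold crossings without reversing their order, although they prevent the shift from being read as total production.

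At the crystal, water and other volatiles can also adsorb. Subtracting time-matched sterile vials accounts for broth vapours and nearly all the water response, since growth barely changes water activity. Other bacterial volatiles are not subtracted and may contribute. Acetic acid would bind the amines, for example, though it remains mostly ionised in buffered broth. Such contributions would limit chemical attribution, but would still reflect growth.

Finally, a hundredfold difference in inoculum represents about 6.6 doublings. A six-hour delay implies a doubling time of roughly 55 minutes, a coarse estimate with two-hour sampling, but reasonable for Listeria and consistent with the order of the optical densities.

The sensor therefore follows growth through the headspace, with larger inocula detected earlier: by 4 h for 10⁷ CFU/mL and by 10 h for 10⁵. The response is consistent with acetoin accumulation, although these results alone establish neither species specificity nor detection times for smaller inocula.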